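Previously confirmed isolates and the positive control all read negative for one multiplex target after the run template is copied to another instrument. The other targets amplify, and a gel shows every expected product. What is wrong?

The second instrument is most likely reading that target in the wrong channel, because the dye assignment did not transfer correctly. The gel shows that amplification worked, so the fault is in detection or analysis. Open the positive control's raw fluorescence in every channel, then check these in order.

1. Confirm that the target's reporter matches the dye on the probe tube and that its channel was collected. If the data exist, reassign the dye and reanalyse. Otherwise, enable the channel and rerun.

2. If the raw curve rises but the call is negative, reset the threshold and baseline, since fluorescence scales differ between instruments. Check the passive reference too, which should not be ROX if your probe uses that channel.

3. If the settings are right but the trace is flat or appears in a neighbouring channel, check that the instrument has the filter and calibration for that dye. Calibrate it, apply colour compensation if required, or use a supported dye.

If that doesn't settle it, split one positive control mix between the two instruments. Failure on both points to a degraded or omitted probe, which would also leave the gel normal, so try a fresh aliquot.

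Treat this target's negatives since the transfer as invalid, and save a separate verified template for each instrument.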